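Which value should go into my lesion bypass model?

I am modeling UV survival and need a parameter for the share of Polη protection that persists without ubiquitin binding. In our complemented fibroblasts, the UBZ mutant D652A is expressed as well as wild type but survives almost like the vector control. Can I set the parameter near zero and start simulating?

Not yet. UBZ point mutants can reach chromatin poorly and rescue much worse than Polη lacking the domain, so zero may be far too low. Test residues 1–511 with an added nuclear localization signal, alongside a full-length mutant of PIP2, the PCNA-binding box that truncation removes. Blot chromatin fractions with and without UV. If D652A is depleted and rescues worse, base your parameter on the truncation versus the PIP2 mutant. Simulate a range, because the truncation loses other regulatory sites and the remaining PCNA-binding boxes can mask a UBZ contribution.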